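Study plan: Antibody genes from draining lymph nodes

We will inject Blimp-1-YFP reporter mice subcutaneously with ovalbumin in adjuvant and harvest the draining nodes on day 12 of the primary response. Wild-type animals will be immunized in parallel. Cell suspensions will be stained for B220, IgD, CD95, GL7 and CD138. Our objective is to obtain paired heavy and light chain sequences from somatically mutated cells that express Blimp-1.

GL7 and reporter brightness will be interpreted jointly. Germinal center cells appear to give up GL7 as they gain Blimp-1, so requiring it would miss mutated cells, while disregarding it would admit germline ones. This pattern has limited support, from spleen with a different reporter and antigen, so our gates remain provisional until checked.

1. We will gate B220-positive, IgD-low, CD95-positive cells with no GL7 cutoff. We will apply no light or dark zone restriction, since the desired cells are not confined to either.
2. We will plot GL7 against YFP, setting positivity with wild-type germinal center cells. The positive range will be divided into dim and bright, guided by CD138, which marks mainly bright cells.
3. We will retain GL7-positive dim, GL7-positive bright and, crucially, GL7-low or negative bright cells.
4. We will set aside GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells as probably unmutated. CD138 alone will not disqualify a cell, because late germinal center cells can express it.
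5. Cells will be index-sorted straight into PCR plates, as bright cells clone badly on feeders. Their B220, CD95 and CD138 records will refine the boundary with plasma cells.
6. A pilot will sequence several cells from every retained and rejected fraction, since only the rejected ones can expose an overlooked population. Follicular B cells will establish background error, and YFP-negative germinal center cells will provide the mutated reference.
7. Using in-frame sequences free of premature stops, and bases of quality 30 or higher, we will calculate mutation load as 100 × germline mismatches ÷ bases assessed.
8. The final sort will include fractions in which most cells exceed background, even conventional plasma cells if they qualify. We will report how many cells strict GL7 gating would have missed.

Mutation will suggest germinal center origin without proving it, and ovalbumin specificity will require separate testing.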